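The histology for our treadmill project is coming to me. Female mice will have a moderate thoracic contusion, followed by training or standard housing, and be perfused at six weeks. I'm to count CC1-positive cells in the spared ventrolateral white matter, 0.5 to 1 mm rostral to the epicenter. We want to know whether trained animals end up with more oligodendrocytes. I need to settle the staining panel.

Could anything in my counting frames be a neuron posing as an oligodendrocyte? That happens in grey matter near the lesion one day after a mouse contusion, when neurons give a CC1 signal. For that tissue I'd want an independent marker before naming the cells.

My counts are at six weeks, in spared white matter. There are hardly any neuronal cell bodies there, so whatever makes acutely injured neurons stain, it has no way of adding them to my totals. CC1 is the appropriate marker, and I have no reason to spend another channel on excluding neurons.

The work is therefore the ordinary kind. I'll stain both groups together with our routine controls, match the section levels, and outline the spared ventrolateral white matter by the same rule in every animal. With the slides coded, I'll count CC1-positive cell bodies containing a nucleus and calculate one density per mouse. The panel will be CC1 and DAPI, and I'll report the cells as oligodendrocytes.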